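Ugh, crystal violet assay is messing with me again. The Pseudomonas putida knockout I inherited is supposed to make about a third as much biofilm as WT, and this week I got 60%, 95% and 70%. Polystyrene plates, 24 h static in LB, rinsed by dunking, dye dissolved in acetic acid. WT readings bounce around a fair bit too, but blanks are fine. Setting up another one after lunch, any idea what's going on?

My best bet is the 24 h endpoint. P. putida builds biofilm early in LB and then disperses as nutrients run out, so you may be comparing the mutant with whatever is left of the WT. That would explain both the bouncing WT and the shrunken difference. Uneven rinsing comes next, since these biofilms detach easily, followed by evaporation from edge wells.

Make this afternoon's run a time course, with a separate plate for roughly 4, 6, 8 and 24 h, as your evening allows. Dilute both overnights to OD600 0.05, use 100 µL per well with six wells per strain on each plate, and fill the perimeter with sterile medium. Read OD600 before emptying to catch growth differences.

For rinsing, pipette off the culture and wash twice with 150 µL water, added gently down the wall. Stain with 125 µL of 0.1% crystal violet for 15 minutes so it covers the ring, wash three times with 200 µL, and dry completely. Dissolve in 150 µL of 30% acetic acid and read at 590 nm, diluting anything above about 2, since saturation also squeezes the difference. Add one extra 24 h plate and dunk it as usual for comparison.

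If the gap appears early and then closes, it was timing, and you should use the WT peak from now on. If the pipetted plate is much tighter than the dunked one, rinsing was contributing. Confirm whichever condition works on three separate days.

Since the strain is inherited, also streak it and its actual parent from the freezer today, then PCR across the deletion on a few colonies tomorrow to check for a mixed or mislabeled stock. If the genotype is right but the gap never appears, dig out the original medium, temperature (usually 30 °C) and plate type. Tissue culture treated and untreated polystyrene can give quite different attachment, and the threefold effect may depend on those conditions.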